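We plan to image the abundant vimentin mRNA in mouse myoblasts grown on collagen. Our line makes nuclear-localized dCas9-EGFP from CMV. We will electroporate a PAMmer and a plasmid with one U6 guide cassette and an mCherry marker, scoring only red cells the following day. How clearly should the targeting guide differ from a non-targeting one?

Patchy delivery is the usual concern, but scoring only red cells excludes those that missed the plasmid.

I would look instead at how hard you drive the protein that does the sensing. Oversupplied sensors tend to give signal regardless of their input, which narrows the gap between test and control. Bacteria making too much of the activator BjaR, for instance, switch on a reporter without inducer, and their fold induction shrinks.

In your cells, guide is the input. I suspect much of the dCas9 will lack it, gathering in nucleoli while some leaks out as background. Your two samples could look alike, and you might discard a good spacer.

In U2OS cells, one cassette with CMV-driven dCas9 can leave even abundant mRNA unlabeled, probably for want of guide. Myoblasts need their own check, so compare plasmids with one, three and six complete U6 cassettes, each against a copy-matched non-targeting control. If guide is limiting, nucleoli should dim and the cytoplasmic-to-nuclear ratio should climb with copy number. Where you can, reduce dCas9 too, using a doxycycline-inducible promoter.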